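Does removing a molecule's working part make it a neutral control? CLR03 lacks the binding arms of the inhibitor CLR01, yet in serum-free fibroblasts it lowers viability at doses where CLR01 does not. Nobody knows why. Signals that depend on healthy cells sink in the control wells, and the inhibitor seems weaker than it is.

Fluorescent tension sensors offer a second case. They glow for longer after a light pulse when pulled, so a version missing one anchor should give the shortest reading. In tissue it can read longer than the intact sensor, possibly through a change of shape, and subtraction implies negative tension.

The mechanisms differ, but each control has been modified in a way that imitates the effect under study.

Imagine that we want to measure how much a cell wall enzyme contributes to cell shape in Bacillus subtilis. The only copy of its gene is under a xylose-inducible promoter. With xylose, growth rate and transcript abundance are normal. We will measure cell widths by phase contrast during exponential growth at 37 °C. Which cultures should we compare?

Withdrawing xylose is the treatment, which makes the xylose-fed strain the counterpart of the armless molecule and the unanchored sensor. What it lacks is native regulation. If its cells are already misshapen, withdrawal will expose only the further change, understating the enzyme's role.

In fungi, a promoter-replacement strain can be partly deficient with its promoter on, despite normal transcript and growth. For this bacterium that is grounds for a check. Integrate the gene under its native control sequences at a neutral site in the conditional strain. Measure widths in this add-back, the conditional strain and wild type, with and without xylose. Examine the xylose-fed cultures first. If the conditional strain differs from wild type and the add-back corrects it, include that difference in the gene's effect. If rescue fails, investigate a second mutation, effects on neighbouring genes or a faulty add-back.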